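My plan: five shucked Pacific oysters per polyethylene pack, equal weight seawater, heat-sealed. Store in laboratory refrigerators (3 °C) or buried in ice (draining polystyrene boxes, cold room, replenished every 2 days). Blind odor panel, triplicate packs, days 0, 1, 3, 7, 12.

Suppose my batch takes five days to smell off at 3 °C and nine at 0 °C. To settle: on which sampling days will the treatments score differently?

Shucked oysters develop sour and sulfurous odors as bacteria grow and break down glycogen and amino acids. Cooling slows this process, and the panel notices little until the products accumulate past an odor threshold. The treatments therefore separate most clearly when one has crossed that threshold and the other has not.

Could the ice do anything besides cool, such as freeze the meat or wash odors away? Melting ice holds the packs near 0 °C, above seawater's freezing point of about −2 °C, and the seals keep meltwater out. As long as the packs stay buried, this is a straightforward temperature comparison.

With onset at five and nine days, the expected results are:

| Day | Refrigerator, 3 °C | Ice, 0 °C |
|---|---|---|
| 0 | Fresh | Fresh |
| 1 | Fresh | Fresh |
| 3 | Acceptable | Acceptable |
| 7 | Off | Acceptable |
| 12 | Off | Off |

Day 7 is the only sampling day inside that window, so it is the only day on which the treatments will differ as acceptable versus off. On a graded intensity scale, the refrigerated packs will probably also smell worse on day 12, being seven days past onset compared with three, unless both have reached the worst score. Days 0, 1 and 3 should show little or no difference.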